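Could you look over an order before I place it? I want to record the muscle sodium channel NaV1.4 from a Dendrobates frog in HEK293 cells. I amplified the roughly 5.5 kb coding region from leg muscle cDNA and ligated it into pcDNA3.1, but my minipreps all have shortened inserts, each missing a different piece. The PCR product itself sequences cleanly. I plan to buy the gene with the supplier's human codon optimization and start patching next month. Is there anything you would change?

Yes, change the design. A gene that rearranges in E. coli can keep doing so after human optimization, which aims at expression and may leave or introduce sequences that bacteria tolerate poorly. What has worked for poison frog NaV1.4 is encoding the same protein with DNA as different from the original as possible.

Take your directly sequenced PCR product as the reference. At every position, pick the synonymous codon least like the frog's. Then edit out repeats, promoter-like motifs, extreme GC content and runs of rare codons. Divide matching bases by coding length, and choose the practical design with the lowest identity. Confirm that the translation is unchanged, and tell the supplier to switch automatic optimization off, or your design may be overwritten.

The evidence is thin and gives no safe identity cutoff, so check that your plasmid survives regrowth, and digest and fully sequence every transfection prep. When you patch, include mock-transfected cells, because an intact frog channel gene may still give modest currents.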